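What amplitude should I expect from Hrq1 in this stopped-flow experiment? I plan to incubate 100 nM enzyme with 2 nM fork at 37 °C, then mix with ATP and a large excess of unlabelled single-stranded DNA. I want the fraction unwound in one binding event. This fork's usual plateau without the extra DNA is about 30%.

Best answer: Letting an enzyme sit with one substrate first can shape its apparent yield. In multiple-turnover assays, Hrq1 preincubated with DNA unwinds roughly half as much as Hrq1 preincubated with ATP, for unknown reasons. But calling that an underestimate only makes sense when either order could measure what you want.

Your extra DNA is a protein trap, so you are measuring what enzyme already on the fork can do. Without preloading, the trap would capture Hrq1 before most of it ever found a fork.

Expect only a few percent, because most Hrq1 unwinding requires repeated binding. Preload as planned, add ATP and trap together, and report the result as a single-turnover amplitude.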